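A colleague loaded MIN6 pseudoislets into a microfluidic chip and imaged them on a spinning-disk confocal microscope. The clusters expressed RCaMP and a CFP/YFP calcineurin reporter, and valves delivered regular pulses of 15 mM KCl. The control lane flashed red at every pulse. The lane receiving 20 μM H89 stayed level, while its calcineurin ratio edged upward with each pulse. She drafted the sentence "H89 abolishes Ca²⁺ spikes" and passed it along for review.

That sentence would turn a failure to see spikes into a claim that none occurred. RCaMP can remain level in H89-treated MIN6 cells while spikes continue, probably because its Kd, near 1 μM for early versions, lies far above the remaining peaks. Assuming a Hill coefficient of 2, a rise from 50 to 150 nM uses about 2% of its range, compared with about 40% for high-affinity YC-Nano50. Confocal optics do not change that binding. Her calcineurin trace is also a warning, since a Ca²⁺-dependent enzyme is keeping time with the pulses.

The essential addition is a sister batch of clusters co-expressing YC-Nano50 and RCaMP. These must go without the calcineurin reporter, as both it and YC-Nano50 emit cyan and yellow.

She should load four lanes, giving each batch a control lane and an H89 lane, and drive them with the same valve sequence. In treated lanes, H89 should arrive ahead of the first pulse and be present in both the KCl and wash lines. Some switches from buffer to buffer will reveal flow and movement artifacts.

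Next, she should subtract background, calculate YC-Nano50's yellow/cyan ratio, and scale both that ratio and RCaMP intensity to their starting values. Once both sensors are shown to follow every control pulse, she can score both conditions from YC-Nano50, accepting only pulse-locked rises that recover and exceed the switching artifact.

A response confined to YC-Nano50 would support "Spikes persisted in parallel clusters but were missed by RCaMP." Two flat traces would support "No spikes were detectable," provided she verifies that YC-Nano50 is not already saturated at rest.

Even matching YC-Nano50 peaks would not show equal spikes, given saturation and buffering, so RCaMP remains useful for the larger rises. The affinity explanation rests on sparse, uncalibrated evidence, and her new lanes will not rule out interference with RCaMP or show that H89 acts through PKA.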